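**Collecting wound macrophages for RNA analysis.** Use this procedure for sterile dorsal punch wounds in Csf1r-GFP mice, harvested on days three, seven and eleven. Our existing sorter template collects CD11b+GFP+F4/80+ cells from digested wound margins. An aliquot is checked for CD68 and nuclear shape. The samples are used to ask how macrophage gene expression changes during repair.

1. Add Ly6C and Ly6G antibodies before collecting any RNA. This matters most, because inflamed skin can hold Ly6G+ cells that pass both the template and the aliquot checks yet probably do not come from monocytes. Choose clone 1A8, as RB6-8C5 recognizes both antigens.
2. Select live CD11b+ singlets lacking CD19, CD90 and NK1.1, to remove lymphocytes and misleading cell pairs.
3. Split on Ly6G and Ly6C before applying the template, and send Ly6G+ cells to their own tube. Otherwise, a changing cell mixture could look like macrophages changing their gene expression.
4. Repeat the split at every harvest. Ly6G+ cells can build up after monocytes, so a clean early sample does not vouch for day eleven.
5. Examine uncertain populations in separate CX3CR1-GFP animals, where a negative result makes monocyte origin unlikely. Label their tubes by phenotype.
6. Start with a pilot covering all three days. This phenotype is known from infected skin, and its frequency in sterile wounds is uncertain. If Ly6G+ cells are rare throughout, keep the existing template.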